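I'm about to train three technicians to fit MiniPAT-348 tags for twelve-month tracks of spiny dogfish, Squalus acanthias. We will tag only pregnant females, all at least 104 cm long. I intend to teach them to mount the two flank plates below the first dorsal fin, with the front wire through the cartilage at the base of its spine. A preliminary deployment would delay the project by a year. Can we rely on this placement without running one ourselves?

Yes. That placement is known to work for a year with your tag model on pregnant females over about a metre, so your project falls within its established use.

Begin the training with a carcass as large as your study animals. There is no set insertion depth to memorise, so have each technician locate both the spine's basal cartilage and the vertebral column.

Spend most of the practice time on the front needle. It must cross from one flank to the other through the cartilage, just where the spine begins, and miss the vertebral column. Trainees may prefer the open muscle behind the fin, but wires there can work free, and you would expect to lose most tags some six to seven months in.

Next, have them pass the second needle through the muscle to match the plate holes, pull the wire through and fasten the padded plates. The harness should be just long enough to keep the tag off the fin. Once everyone can place the front wire correctly, go straight to the full deployment.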